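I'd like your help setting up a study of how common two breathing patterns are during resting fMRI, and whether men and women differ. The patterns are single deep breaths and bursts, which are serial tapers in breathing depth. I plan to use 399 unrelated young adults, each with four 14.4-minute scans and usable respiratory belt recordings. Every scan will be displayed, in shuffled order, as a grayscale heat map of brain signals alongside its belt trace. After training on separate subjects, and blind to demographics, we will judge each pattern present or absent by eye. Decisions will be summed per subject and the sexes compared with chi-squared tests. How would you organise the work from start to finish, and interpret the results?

Judging by eye could make the results depend on the rater. However, isolated large breaths and repeated tapers have distinctive belt shapes, supported by bands in the heat map, so disagreement should mainly concern borderline scans. That could shift prevalence modestly, but creating a sex difference requires errors that track sex. With shuffled, blinded scoring, inconsistency is more likely to weaken a real difference slightly.

Sex differences in chest and abdominal movement could affect belt amplitude, but would have to hide whole events. This is unlikely in usable traces judged against their own baseline.

The plan can proceed. Fix definitions on the training subjects, have two raters independently score all 1,596 scans with consistent display scaling, and report kappa before resolving disagreements and unblinding. Give each subject a score of 0–4 per pattern, and report the percentages of scans and subjects showing it. For each pattern, test the sex-by-score table, counting each of the 399 subjects once and merging sparse categories. With similarly sized groups, prevalence differences of roughly 14 percentage points should be detectable. A clear difference means that one sex shows the pattern in more resting scans, while a null result leaves smaller differences possible.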